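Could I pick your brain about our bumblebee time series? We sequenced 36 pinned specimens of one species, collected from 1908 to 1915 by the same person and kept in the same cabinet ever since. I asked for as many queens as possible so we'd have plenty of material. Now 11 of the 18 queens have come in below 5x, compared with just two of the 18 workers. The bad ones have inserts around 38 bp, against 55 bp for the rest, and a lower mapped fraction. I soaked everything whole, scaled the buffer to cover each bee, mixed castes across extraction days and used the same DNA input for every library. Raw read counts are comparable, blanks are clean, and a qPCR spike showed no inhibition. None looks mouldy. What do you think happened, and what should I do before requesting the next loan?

My best bet is that the queens dried more slowly after pinning. A bulky body stays moist for longer, letting nucleases and gut bacteria break down DNA without visible mould, so more tissue can mean less usable DNA. Soaking whole then samples the abdomen, probably the worst affected part.

Bigger specimens don't always fare worse, so check this in your bees. First, plot insert length against body size within each caste, and classify the unmapped reads. Shorter inserts in bigger bees would support slow drying, as would abundant decay bacteria. Compare mapping at matched read lengths too. If the gap disappears, shortness explains it, and if it persists, foreign DNA is probably contributing.

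Then, with the curator's permission, compare a leg with a body soak from three or four unsoaked queens, plus worker controls. Legs dry quickly, so they may give less DNA but longer fragments. If they do, request queen legs. If both are poor, ask whether the queens were relaxed for setting, since rewetting also damages DNA.

Even a small worker has plenty of tissue for a genome. Unless your question needs queens, make the next loan mostly workers, which are also diploid, spread across sites and dates to avoid sisters. For the 11 poor queens, top up where duplication is low. Otherwise, make single-stranded libraries from the remaining extract. Match read lengths and depth in the analysis, so that preservation doesn't masquerade as change over time.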